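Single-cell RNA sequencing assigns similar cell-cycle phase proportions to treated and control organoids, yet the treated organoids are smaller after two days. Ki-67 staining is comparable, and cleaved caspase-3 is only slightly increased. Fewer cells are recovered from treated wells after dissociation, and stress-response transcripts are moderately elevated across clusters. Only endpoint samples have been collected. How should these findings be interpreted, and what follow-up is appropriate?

The leading explanation is that treated cells are cycling more slowly. Phase proportions reflect the relative time spent in each phase, so a roughly proportional lengthening leaves them unchanged. Ki-67 says little about speed, and stalled cells can retain S or G2 transcripts. The stress signature fits slower growth, although endpoint data cannot establish it.

Cumulative cell loss comes next. Apoptotic cells are shed or disintegrate and are filtered out of sequencing data, so a slight increase in cleaved caspase-3 could represent substantial loss over two days. An early arrest or wave of death followed by recovery would also be missed. Finally, smaller cells or lumens could reduce size, while treatment-dependent fragility during dissociation could lower recovery and raise stress transcripts.

I would repeat with matched starting material in three independent cultures, sampling at 0, 6, 24 and 48 hours. Image the same organoids throughout with a membrane-impermeant death dye. In parallel wells, give 10 µM EdU for an hour, fix intact, and measure nuclei per organoid, lumen volume, EdU-positive fraction and EdU intensity. Collect the medium for an LDH assay.

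Slower accumulation of nuclei with little death supports slower cycling, especially if EdU intensity falls. An early EdU dip that recovers indicates transient arrest, whereas normal labelling with rising death signals favours cell loss. Equal nuclear counts in smaller organoids point to cell or lumen size, with the poor recovery arising during dissociation. Because a single pulse can also miss proportional slowing, confirm with sequential EdU and BrdU labelling or live tracking of fluorescent H2B. A washout will show whether the effect is reversible.

Before any more sequencing, compare quality-control losses and cell-type proportions in the existing data, and test stress programmes by pseudobulk if you have biological replicates. A signature dominated by FOS, JUN and heat-shock genes suggests dissociation, while p53 or ATF4 targets favour a treatment response. Check this by qPCR on directly lysed organoids.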